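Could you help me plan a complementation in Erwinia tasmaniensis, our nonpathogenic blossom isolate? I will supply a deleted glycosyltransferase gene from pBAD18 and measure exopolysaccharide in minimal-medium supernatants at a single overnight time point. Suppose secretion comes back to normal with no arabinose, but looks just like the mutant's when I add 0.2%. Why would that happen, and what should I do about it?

That exact pattern occurs with EAMY_2231 in E. amylovora, where induction also cuts the wild type's secretion about as far. It hasn't been established for other genes, so test yours directly.

The uninduced rescue probably comes from promoter leakage supplying enough enzyme. The reason for the fall is unresolved. Surplus enzyme might disrupt polymer production, but overexpression can also delay growth by hours, so the cells might just have secreted less by harvest.

Run independent cultures at zero and 0.2% (w/v) arabinose and treat both as tests. Exclude glucose, which represses the promoter, and use the mutant with empty vector as your negative control.

If induction gives poor rescue, grow the wild type with the gene or empty vector under both conditions, measuring growth and polysaccharide per cell density. If the induced gene lowers either against induced empty vector, you have detected harm, although you haven't explained it.

Keep both conditions for other traits, as some need induction. If your supposed pattern appears and repeats, accept the complementation and drop arabinose from the secretion assay.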